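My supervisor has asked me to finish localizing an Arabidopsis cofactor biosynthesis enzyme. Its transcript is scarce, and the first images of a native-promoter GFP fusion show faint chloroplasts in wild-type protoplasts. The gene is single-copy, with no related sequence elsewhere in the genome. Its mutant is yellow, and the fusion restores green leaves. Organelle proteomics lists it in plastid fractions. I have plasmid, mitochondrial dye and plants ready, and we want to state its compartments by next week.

With a protein this faint, I should consider whether wild type is a suitable background. It can mislead when a more abundant, redundant paralog occupies an additional compartment, where the weaker protein may then go unseen. In that case I would compare the fusion in the paralog's knockout and wild type, backed by a strong-promoter version. But this gene has no paralog, so there is nothing of that kind to remove. I'll go ahead with ordinary wild-type imaging.

First, I'll prepare protoplasts from healthy leaves and transfect them with the native-promoter fusion. Since it rescues the mutant, I already have good reason to think the tagged enzyme works and reaches the place where it is needed.

Second, I'll keep some cells untransfected and stain both batches with mitochondrial dye. The dye-only cells will set my background threshold and show how much chlorophyll or dye fluorescence leaks into the GFP channel.

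Third, I'll image about 24 hours after transfection, using the same settings for samples and controls. I'll take one exposure suited to the chloroplasts and a more sensitive one to inspect the rest of the cell.

Fourth, I'll compare GFP with chlorophyll and the dye in single optical sections. A projection could make a mitochondrion lying above a chloroplast look labeled.

Fifth, I'll repeat this with independent preparations and write down, for each one, the fraction of transfected cells with signal in each compartment.

Finally, I'll set the images beside the proteomics. If chloroplasts remain the only structures above background, the two agree, and I'll report the enzyme as plastid-localized, specifying the promoter, the cell type and the wild-type background. The materials on my bench are enough for all of this, so I can start tomorrow morning.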